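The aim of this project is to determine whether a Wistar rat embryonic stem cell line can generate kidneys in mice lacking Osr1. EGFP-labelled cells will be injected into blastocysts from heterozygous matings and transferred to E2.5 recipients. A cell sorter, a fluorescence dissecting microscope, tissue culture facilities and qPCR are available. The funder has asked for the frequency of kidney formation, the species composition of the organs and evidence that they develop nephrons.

All litters will be collected at E13.5, eleven days after transfer. Waiting until term would give larger organs but could eliminate every success. Rescue requires approximately 30–40% rat cells in the tail, and embryos at that level reportedly fail to survive past E14.5. Because this limit is approximate, E14.5 itself is too risky.

1. We will record viability and kidney number for every embryo and genotype sorted host cells. Anatomy will not substitute for genotyping, because non-null chimeras occasionally lack kidneys.

2. We will quantify EGFP-positive cells in dissociated tail by flow cytometry. Lung will not be used, as it does not track renal contribution. Agreement between tail and kidney will be checked in non-null littermates, whose kidneys are not enriched for donor cells by complementation.

3. Kidney number will be plotted against tail percentage for each genotype. The expected threshold has little data behind it, so ours will be the interval between the lowest percentage among nulls with kidneys and the highest among nulls without them.

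4. Rescue frequency will equal live null chimeras with at least one kidney divided by all live null chimeras, calculated separately above and below the threshold. If no null reaches about 30–40%, absence of kidneys will be declared inconclusive.

5. A subset of kidneys will be maintained on filters in DMEM with 10% serum for five to seven days and stained for WT1, PAX2 and LTL. This allows differentiation to continue beyond the likely lifespan of the embryo.

6. Other kidneys will undergo species-specific RT-qPCR, because fluorescence can hide unlabelled host cells. Mouse transcripts will be normalised to mouse Gapdh. Rescued organs should contain little mouse Six2 or Ret relative to non-null chimeras, while retaining mouse Foxd1 from their mixed stroma.

The report will make no claim about renal function or postnatal survival.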